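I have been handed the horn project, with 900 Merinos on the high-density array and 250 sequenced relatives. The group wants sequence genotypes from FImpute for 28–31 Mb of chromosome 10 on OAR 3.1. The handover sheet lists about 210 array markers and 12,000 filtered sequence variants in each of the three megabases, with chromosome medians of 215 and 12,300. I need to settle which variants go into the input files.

Imputation depends on having enough array markers to tell the sequence haplotypes apart. Where markers are scarce and sequence variants pile up, accuracy drops and FImpute can abort, which is the concern at 70–74 Mb on this chromosome. My interval lies about 40 Mb away, and both counts sit near the median in every window, so that cause is absent. I will include every variant that passes the standard filters, run FImpute normally, and do my customary accuracy check on masked, withheld animals.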